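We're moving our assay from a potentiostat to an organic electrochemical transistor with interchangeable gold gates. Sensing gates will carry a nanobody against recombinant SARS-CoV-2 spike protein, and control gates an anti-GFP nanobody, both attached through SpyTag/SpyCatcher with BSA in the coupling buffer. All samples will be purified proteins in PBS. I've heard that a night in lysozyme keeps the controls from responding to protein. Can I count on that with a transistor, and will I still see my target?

Yes on both counts. The soak is known to work for your control surface with viral proteins in buffer, and treated sensing gates still respond to their target. The unwanted response is a change in the gold electrode's potential, which your transistor simply converts into current.

Without the soak, nontarget proteins push the anti-GFP gate's potential up despite the BSA, even though they seem to wash away. Spike binding pulls the sensing gate's potential down, so subtracting a rise confined to the control exaggerates binding. Running PBS alone won't reveal this.

After coupling, rinse with coupling buffer and then 1× PBS. Leave both kinds of gate overnight at 4 °C in 10 nM lysozyme in 1× PBS. The next day, wash with 1× PBS, incubate in a 1× PBS blank for 15 minutes, then wash and take the baseline in 0.001× PBS. Give each sample 15 minutes at room temperature in 1× PBS, mixing every 5 minutes, and wash and read in 0.001× PBS again. Look at each gate's response separately, and then subtract.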